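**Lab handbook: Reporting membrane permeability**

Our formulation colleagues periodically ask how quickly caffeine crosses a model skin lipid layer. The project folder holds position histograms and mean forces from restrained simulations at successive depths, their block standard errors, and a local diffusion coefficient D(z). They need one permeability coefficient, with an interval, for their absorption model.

1. Fit the free energy G(z) first, using a Gaussian process on bias-corrected histogram free energies and mean forces, with window offsets marginalized. Permeability depends exponentially on G, so a barrier error of 6 kJ/mol changes it roughly tenfold.
2. Add blockdiag(σf²I, σd²I) to the kernel covariance, with one unknown variance for histogram values and another for forces. This step matters most. Block errors omit kernel mismatch, so imposing them can collapse the learned length scale and corrupt the barrier.
3. Sample both noise levels with the length scale and amplitude, using a leave-one-out score plus broad priors on their logarithms. This carries parameter uncertainty forward.
4. Inspect the draws. Noise above the block errors is expected, but multiple modes or a length scale far below the window spacing signals trouble.
5. For each parameter draw, sample a profile, zero it in water, and compute permeability as 1/∫[exp(G/RT)/D]dz. The spread gives the profile's contribution to your interval.
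6. Report that interval as probably optimistic, because even sampled uncertainties tend to be too small.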